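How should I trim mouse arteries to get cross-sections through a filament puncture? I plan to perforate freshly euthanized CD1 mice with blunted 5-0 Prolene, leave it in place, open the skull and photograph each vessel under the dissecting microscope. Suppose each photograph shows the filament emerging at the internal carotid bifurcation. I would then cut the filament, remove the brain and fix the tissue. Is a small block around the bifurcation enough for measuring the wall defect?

A hasty answer would send you cutting through the entire intracranial carotid to search for a hole you had already located.

That search is needed when a filament is advanced blindly and its exit is never seen. It can pierce the proximal internal carotid or the proximal anterior cerebral artery, and resistance doesn't distinguish those sites from the bifurcation. In your plan, however, every specimen comes with its own photograph of the filament leaving the bifurcation. You have direct evidence of the site in each animal you will section.

Cut the filament before lifting the brain, as you intend, so that it doesn't drag on the wall. After fixation, use the photograph to trim a block centered on the exit, leaving a margin of intact vessel on each side. Orient the punctured portion for transverse cuts. Collect serial sections from intact wall, through the defect and into intact wall again, and measure where the breach crosses the full thickness. Go ahead with the small bifurcation block.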